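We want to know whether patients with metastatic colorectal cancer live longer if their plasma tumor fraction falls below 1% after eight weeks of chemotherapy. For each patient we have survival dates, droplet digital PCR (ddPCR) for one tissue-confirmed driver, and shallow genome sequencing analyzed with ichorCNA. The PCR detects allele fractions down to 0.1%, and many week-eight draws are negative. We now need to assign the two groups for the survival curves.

Those negatives each describe one locus, whereas the groups depend on total tumor DNA.

Let tumor fraction be T, and let c be the share of tumor genomes carrying the driver. For a diploid heterozygous locus, allele fraction is cT/2. A negative therefore implies T < 0.2%/c, provided the assay worked. Because c in plasma is unknown, calling every negative a responder could misclassify patients with substantial burden.

Sequencing instead measures relative depth, approximately 1 + T(n − 2)/2 at copy number n. As T shrinks, this signal sinks into noise. Estimates may plateau near 5% or drop to zero despite remaining tumor DNA.

Before grouping, measure your floor using healthy plasma excluded from the reference panel and patient plasma independently known to have low burden. Flag negatives well above it as plausible nonresponders, and check their profiles against tissue and neighboring draws, blind to survival. Values at the floor cannot establish a 1% cutoff. Either validate a more sensitive measurement or redefine the groups as tumor signal detected and undetected.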